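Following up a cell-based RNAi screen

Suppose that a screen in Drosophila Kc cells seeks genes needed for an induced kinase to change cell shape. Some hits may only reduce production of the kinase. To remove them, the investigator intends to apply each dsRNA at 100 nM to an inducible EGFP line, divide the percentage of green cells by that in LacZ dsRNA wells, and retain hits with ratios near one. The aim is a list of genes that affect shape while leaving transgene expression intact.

The denominator in this design comes from cells that have also received dsRNA, and nothing shows that they express normally. Control dsRNAs can lower the percentage of EGFP-positive fly cells at this dose. A ratio of one may therefore describe two equally impaired cultures, allowing through exactly the hits the investigator meant to exclude. Silencing of one host gene through a short match is a candidate explanation, as is a general response to dose or treatment stress.

Because the size and frequency of the drop are not established, the baseline has to be measured. Set an acceptable difference in advance. On a single plate, place untreated cells, cells given buffer, cells given LacZ dsRNA, and cells given an unrelated dsRNA lacking predicted 19-nucleotide matches to host transcripts. Prepare both dsRNAs identically, use them at 100 nM, and give every well the same induction. Measure the positive percentage and per-cell intensity, and perform the experiment three times independently.

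Close agreement of both dsRNAs with untreated cells justifies the original design. A similar deficit in both calls for trying a lower dose, or for examining handling when buffer produces a deficit too. Here the reference should remain dose-matched, because dividing by untreated cells would penalise genuine hits for an effect shared by any dsRNA.

A deficit peculiar to LacZ implicates that reagent without revealing how it acts. Investigators have dealt with this by changing controls and retesting, a practice that rests on reasoning and has not been validated in a parallel comparison. In this event, make the unrelated dsRNA the new denominator and reassess all retained hits for both EGFP expression and cell shape.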